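A setting shared by unlike candidates favours those it suits best.

In cell fusion assays, a shortened receptor can be repaired with a soluble peptide. Preincubating it at the intact receptor's 18°C understates the repair, probably because it engages slowly in the cold. It needs its own holding temperature, about 27°C.

In medaka fish eggs, two DNA constructs yield equal protein when injected into the cytoplasm, as is customary. Injection into yolk reveals that one can produce far more, possibly because its promoter favours the surrounding layer.

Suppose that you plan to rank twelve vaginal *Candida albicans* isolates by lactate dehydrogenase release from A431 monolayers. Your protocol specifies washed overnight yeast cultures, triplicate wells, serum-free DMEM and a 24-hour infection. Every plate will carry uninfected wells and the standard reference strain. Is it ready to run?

Here too, one inherited condition could hide what some candidates can do. DMEM corresponds to the cold hold or the injection site, and the reference to the intact receptor. It filaments and causes damage there, whereas most vaginal isolates filament poorly and may falsely appear harmless. Unlike the receptors, your strains needn't have separate settings, since RPMI-1640 serves most of them. Amend the protocol:

1. Serum-starve confluent cells overnight in RPMI.
2. Change to 100 µL of serum-free, phenol red-free RPMI.
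3. Add one yeast per 100 cells in another 100 µL of that medium.
4. Incubate for 24 hours at 37°C in 5% CO₂.
5. Before ranking, confirm that clinical isolates form hyphae and reproducibly exceed background.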